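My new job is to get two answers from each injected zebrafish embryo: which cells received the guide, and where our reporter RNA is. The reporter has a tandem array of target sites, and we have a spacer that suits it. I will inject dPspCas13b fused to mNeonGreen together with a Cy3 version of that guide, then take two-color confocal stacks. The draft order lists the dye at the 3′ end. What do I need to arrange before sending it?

The order needs changing. In this guide the 3′ end is the direct repeat, and Cy3 there can abolish labeling. I could see red fluorescence, conclude that delivery was fine, and then blame the reporter for the missing green spots. Whether or not the dye upsets the guide's folding, the choice is the same, because Cy3 on the 5′ spacer end works. That design even gives better signal-to-noise than an unmodified transcribed guide.

I will mix protein at 5.6 µM with guide at 8.4 µM and inject roughly 1 nL at the one-cell stage.

The two channels need separate jobs. Red will show me where the injected dye went, but Cy3 guides also make nonspecific cytoplasmic spots, so I cannot count red dots as reporter molecules. I will score labeling by signal-to-noise in the green channel and check those spots with single-molecule FISH, using a far-red probe.

I am rewriting the order today with Cy3 at the 5′ end and nothing on the repeat.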